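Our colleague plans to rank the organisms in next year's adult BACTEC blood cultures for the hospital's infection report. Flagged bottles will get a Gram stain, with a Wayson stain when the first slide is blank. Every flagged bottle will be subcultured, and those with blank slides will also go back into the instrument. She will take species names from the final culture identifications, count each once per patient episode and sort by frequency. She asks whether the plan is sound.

It is sound. The thing to look for in a plan like this is whether microscopy decides which isolates get counted.

That matters when someone uses the general ranking to predict growth from bottles with two negative smears. In adult BACTEC cultures, the stains overlook Candida albicans far more often than Staphylococcus aureus, so yeasts make up roughly half the isolates in that small group. A ranking built from smear reports would have the opposite fault and undercount C. albicans.

Here, every flagged bottle is subcultured and the names come from final identifications. A yeast that appears on neither slide enters her table just as a plainly visible staphylococcus does. Whatever makes an organism hard to see, it cannot remove that organism from her count. Ordinary frequency is therefore the right measure, and weighting by stain miss rates would only distort it.

She should divide each species' count by the total for all species, sort the results and issue the ranking as planned.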